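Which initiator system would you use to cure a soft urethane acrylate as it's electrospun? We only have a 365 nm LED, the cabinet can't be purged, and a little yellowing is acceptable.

I'd use isopropylthioxanthone (ITX) with an amine such as ethyl 4-(dimethylamino)benzoate (EDB), plus some BAPO. Oxygen inhibition is your main obstacle in fibers this thin. ITX absorbs well at 365 nm, the amine consumes oxygen, and BAPO adds a fast burst of radicals, at the cost of slight yellowing.

1. Start with 2% ITX, 4% EDB and 1 to 2% BAPO by weight of resin solids. Mix it fresh in an amber vial.
2. Put the LED as close as the high voltage safely allows, aimed at the landing zone. Wrap the syringe and shade the needle so the tip doesn't gel.
3. Keep the flow low and leave the light on for 10 to 20 minutes afterward, since the flight is too brief for much curing.
4. Soak a scrap in the spinning solvent. If the fibers survive, they have crosslinked.

If the mat stays tacky, raise the intensity first, then add 5 to 10% of a multifunctional thiol such as PETMP just before spinning. It greatly improves cure in air but shortens pot life. You can also finish the cure in a nitrogen-filled bag outside the cabinet. For cell work, favor BAPO with thiol and extract thoroughly, because ITX and EDB leach.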